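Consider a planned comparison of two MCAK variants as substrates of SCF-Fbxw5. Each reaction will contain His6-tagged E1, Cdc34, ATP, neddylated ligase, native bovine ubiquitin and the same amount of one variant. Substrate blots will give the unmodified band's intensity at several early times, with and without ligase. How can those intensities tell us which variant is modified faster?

A molecule leaves the unmodified band when it gains its first ubiquitin. With linear detection, the fraction converted is therefore f(t) = 1 − U(t)/U(0), where U is band intensity. After subtracting the no-ligase value, the early slope of f measures the modification rate.

That slope can undersell a substrate when the ubiquitin carries a His6 tag, as happens with MCAK and this ligase. Here the tag is on E1, and native ubiquitin is untagged, so that concern does not apply. Fit both slopes before the plateau and report the steeper one as the faster variant.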